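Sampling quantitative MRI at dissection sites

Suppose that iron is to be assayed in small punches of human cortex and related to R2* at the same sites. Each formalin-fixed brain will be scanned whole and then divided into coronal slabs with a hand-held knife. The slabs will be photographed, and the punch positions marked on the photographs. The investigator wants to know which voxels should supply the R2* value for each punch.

The knife is guided by hand, so each face will generally correspond to a curved surface in the scan. An affine fit selects a plane, and in-plane warping only rearranges that plane. Because cortex is just a few millimeters thick, the remaining depth error can pair a cortical punch with white matter.

Prepare grayscale photographs at MRI resolution, excluding background and damage. Using the distance between modality independent neighborhood descriptors (MIND) as the cost, fit a manually initialized rigid pose, a 3D affine transformation, and in-plane displacements at about 32 control points. Then optimize in-plane and through-plane displacements together. Keep the bounds generous, since depth shifts sometimes reach 6.5 mm and could be larger.

At each stage, overlay the photographed gray-white boundary on the resampled MRI, examining both hemispheres and the midline. One bilateral fit typically suffices. Where local mismatches persist, try fitting the hemispheres separately, blend smoothly and reinspect, although this remedy has only slight, visual support. Once the contours agree, read R2* at each punch's position on the curved surface.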